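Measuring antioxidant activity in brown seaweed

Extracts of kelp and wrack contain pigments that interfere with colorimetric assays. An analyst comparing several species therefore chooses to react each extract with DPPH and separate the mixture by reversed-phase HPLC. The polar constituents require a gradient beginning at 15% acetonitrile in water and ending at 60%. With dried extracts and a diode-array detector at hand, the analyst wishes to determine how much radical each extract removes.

The decisive choice is the DPPH concentration. During a water-rich separation, some radical is converted to DPPH-H even when no antioxidant is present. This loss can exceed the entire 50–200 µM used in photometric assays, and sometimes consumes a 1 mM injection. The working level must therefore be established on the instrument itself.

Prepare acid-free eluents, as acetic acid introduces additional peaks and impairs resolution of the two forms. Using the gradient and injection volume intended for the extracts, chromatograph pure methanolic DPPH at 0.5, 1, 1.5, 2, 2.5 and 3 mM. Measure the radical at 517 nm. Measure DPPH-H, which elutes earlier and lacks that band, at 330 nm.

Graph the radical/DPPH-H area ratio against concentration. The curve climbs while system losses dominate and then becomes level. After excluding detector saturation, select a final concentration within the level region. A provisional value is 2.5 mM, although the evidence for it is narrow. Any change of column, gradient or injection volume calls for a new curve.

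The antioxidants must be correspondingly concentrated. Combine five volumes of 3 mM DPPH with one of extract, solvent control or 3 mM standard, and allow a fixed reaction time, such as 50 minutes. Dilute extracts that nearly exhaust the radical. From the 517 nm areas, calculate inhibition as 100 × (control − sample)/control.

Some bias remains, since a fixed loss L at concentration C multiplies inhibition by C/(C − L). It shows in the calibration intercept, however high R² may be. Where absolute values matter, convert areas to concentrations before calculating, and keep the residual radical within the calibrated range.

Two checks complete the work. An inactive compound such as flavone should leave both its own peak and the radical peak unaltered on mixing. Where practicable, a gradient starting with more acetonitrile should also return nearly the same inhibition.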